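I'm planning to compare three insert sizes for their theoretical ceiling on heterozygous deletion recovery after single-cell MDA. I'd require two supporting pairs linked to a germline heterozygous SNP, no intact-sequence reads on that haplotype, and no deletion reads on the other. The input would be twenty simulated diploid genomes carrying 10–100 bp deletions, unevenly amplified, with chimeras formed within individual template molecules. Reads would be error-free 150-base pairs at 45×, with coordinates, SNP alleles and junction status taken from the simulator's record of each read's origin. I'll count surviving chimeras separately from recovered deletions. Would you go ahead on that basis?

Suppose the longest inserts recover the most deletions, as you might expect if they reach more heterozygous SNPs. Could anything else produce that advantage? A chimera formed within one template can look like a deletion and carry the correct SNP allele. If it is amplified early and the intact copies of that haplotype drop out, it can pass all three of your rules. That would inflate a simple count of calls, but you know each read's origin and are counting surviving chimeras separately, so it cannot inflate recovery. Longer inserts also map more easily around repeats, but your coordinates come from the simulator, so mapping gives them no advantage here. A lucky arrangement of SNPs and deletions is unlikely to sustain a ranking across twenty genomes.

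Now suppose the sizes tie, or the shortest wins. With real reads, I would wonder whether small deletions were being lost in the spread of insert lengths, or whether misaligned junction reads were being treated as intact and vetoing true calls. Taking junction status from the record removes both possibilities, and error-free reads with known alleles prevent a miscalled SNP from putting a deletion on the wrong haplotype.

Other reasons for a flat result remain. Each pair sequences at most 300 bases whatever its span, so a longer insert can reach a distant SNP while leaving a nearer one in the unsequenced gap. Uneven amplification will also leave some deletion haplotypes without two informative pairs, even at 45×. But those are real limits of your calling rule after MDA, and they belong in the ceiling you want to measure. Since read length and depth are fixed, each size also gets the same number of pairs to work with.

Real libraries will suffer additional losses from sequencing and alignment, but you are asking for the best achievable recovery under this amplification model, and leaving those out is appropriate. Either outcome would answer that question, so yes, I would go ahead as planned.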